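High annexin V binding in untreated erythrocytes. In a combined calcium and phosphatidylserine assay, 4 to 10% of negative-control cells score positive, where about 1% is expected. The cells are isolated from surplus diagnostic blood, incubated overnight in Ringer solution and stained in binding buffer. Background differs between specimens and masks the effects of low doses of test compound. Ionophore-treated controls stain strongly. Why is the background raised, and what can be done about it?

Most likely the cells are already stressed by storage, and overnight incubation pushes them into exposing phosphatidylserine. Surplus diagnostic blood has often waited for days, which would also explain the variation between specimens.

In order of likelihood, the causes and fixes are:

- Old specimens are depleted of ATP. Use blood refrigerated promptly and less than 24 hours old, and reject hemolyzed tubes.
- Incubation adds stress. Use sterile, HEPES-buffered Ringer at pH 7.4 at 37°C, with 5 to 10 mM glucose, 1 mM calcium and about 0.4% hematocrit.
- Some patients have raised exposure, particularly with renal failure, sepsis or hemolytic anemia. Screen specimens on arrival and exclude those above about 2%.
- Fragments or calcium dye spillover can score positive. Pipette gently, gate intact single cells and check a control containing only calcium dye. A far-red annexin largely avoids the overlap.

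To distinguish these, stain several surplus specimens and a fresh healthy sample before and after incubation. High starting values implicate the specimens, a rise only in surplus cells suggests storage damage, and a rise in everything implicates the incubation. Include a tube with EDTA replacing calcium, since any remaining signal is not specific annexin binding.

If background persists, shorten incubation to 4 to 6 hours or use fresh volunteer blood for the low doses. Subtracting background is a poor substitute because stressed cells also respond differently.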